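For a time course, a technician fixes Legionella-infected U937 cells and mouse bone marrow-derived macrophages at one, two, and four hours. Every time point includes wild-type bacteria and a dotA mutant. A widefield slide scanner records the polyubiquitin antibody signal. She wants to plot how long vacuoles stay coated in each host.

**1. Would a falling curve prove that the coat is shed?**

No. Widefield images include light from stained cytosol above and below the vacuole. If that haze increases, rings can vanish while the coat remains. Secondary-only slides cannot reveal this, since the haze requires primary antibody.

**2. Can she use the existing scans?**

Yes, wherever wild type stands clearly apart from dotA. Both hosts are normally readable intact, with something like 55–80% of wild-type vacuoles ringed, although timing may matter. Reports of hidden rings in U937 cells conflict, so she should inspect controls and cytosol at each time, using one unsaturated exposure.

**3. When should she change preparation, and how?**

She should switch when bright cytosol conceals the positive control. For both hosts, she should homogenize gently in chilled isotonic buffer without detergent, adding protease inhibitors and N-ethylmaleimide. After pelleting nuclei, she spins the supernatant onto coated coverslips for fixation and staining. She then counts at least 100 membrane-bounded vacuoles per replicate, confirming that previously readable samples and dotA score as before.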